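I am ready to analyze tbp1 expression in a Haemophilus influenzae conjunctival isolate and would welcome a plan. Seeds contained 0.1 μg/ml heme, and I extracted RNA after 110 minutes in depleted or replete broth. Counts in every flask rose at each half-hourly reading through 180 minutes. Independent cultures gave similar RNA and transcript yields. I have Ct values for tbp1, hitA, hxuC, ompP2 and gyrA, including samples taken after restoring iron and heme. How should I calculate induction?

Most people would start with an ordinary relative expression calculation, and that is right here. A low-heme seed becomes a concern when counts fall later in depletion, even modestly, because RNA may already have been erratic at the peak. That would call for retesting with about 2 μg/ml heme in the seed. Your cultures kept growing for more than an hour after extraction, and their yields agree, so they need no extra heme.

For each culture, average the technical replicates and subtract gyrA Ct from tbp1 Ct to obtain ΔCt. Subtract the matching replete ΔCt from the depleted ΔCt to obtain ΔΔCt. Calculate the mean and confidence interval across independent cultures on that scale, then convert them with 2^(−ΔΔCt).

Treat the other genes in the same way. Look for severalfold or greater induction of tbp1, hitA and hxuC, a fall after restoration, and steady ompP2. Report the fold changes together with your seed concentration and sampling time.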